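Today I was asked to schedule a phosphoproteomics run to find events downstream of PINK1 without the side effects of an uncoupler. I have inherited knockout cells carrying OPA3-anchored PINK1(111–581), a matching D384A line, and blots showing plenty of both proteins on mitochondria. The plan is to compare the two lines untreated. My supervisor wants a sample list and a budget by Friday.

The OPA3 anchor is what catches my eye. It bypasses the TOM complex, which PINK1 probably needs to engage for activation. The fragment does keep the predicted helix from Ile111 that packs against the C-terminal extension, but that is not enough. I could spend the budget comparing two effectively inactive kinases, and adding CCCP probably would not help. Neither these abundance blots nor reports of Parkin recruitment establish phosphorylation.

Before booking, I will run both lines beside wild type and HSP60 presequence–PINK1(111–581) at controlled expression, with vehicle or 10 µM CCCP for three hours. I will check OPA1 cleavage and basal PINK1 cleavage, then measure PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin, normalized to mitochondrial loading and depolarized wild type.

The anchor evidence is thin and other groups' results conflict, so this pilot decides. If our fusion signals, I will titrate it and compare phosphorylation with recruitment. If only wild type and the HSP60 fusion respond, I will budget for full-length wild type against D384A, both depolarized, so that they share the uncoupler's effects.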